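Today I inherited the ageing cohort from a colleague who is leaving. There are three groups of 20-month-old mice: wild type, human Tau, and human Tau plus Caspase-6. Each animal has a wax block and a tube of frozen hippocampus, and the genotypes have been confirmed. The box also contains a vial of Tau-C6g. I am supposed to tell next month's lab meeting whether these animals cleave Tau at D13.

Most people would cut the blocks and stain them, and I'm tempted. But this antibody labels wild-type paraffin sections despite having no epitope there, so brown neurons wouldn't answer my question.

I'll use the frozen hippocampus for a denaturing blot. Above all I need a known product, so I'll give about 200 ng of recombinant human Tau one and four hours at 37°C with 330 ng of active Caspase-6. Then I'll titrate the antibody until it detects that but ignores intact Tau, and load around 20 µg per mouse.

I'll believe a Tau-sized band if the wild-type and intact Tau lanes lack it. Before blaming Caspase-6, I must also see it rise above the Tau-only level.

What if I see nothing? The antibody can miss cut Tau from brain, and detection in vivo is still unproven. I'd better digest some heat-cleared human Tau lysate too, checking that Tau12 signal falls while total Tau stays. I'll present empty sample lanes as unresolved, all the more so if Tau-C6g misses that digest.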